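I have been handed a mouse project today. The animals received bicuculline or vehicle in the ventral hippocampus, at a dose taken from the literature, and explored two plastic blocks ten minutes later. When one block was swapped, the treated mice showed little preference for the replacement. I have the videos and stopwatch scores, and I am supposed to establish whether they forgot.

I cannot treat a published dose as seizure-free. In rats, ventral picrotoxin, another GABA-A antagonist, can cause seizure-related signs in most animals and reduce sampling at "subconvulsive" doses. Evidence across labs is mixed and may not transfer to mice, so I need to look.

I will rescore every video for shakes, facial twitches, wild running, clonus and falls, then compare sample exploration between groups. Does the deficit remain in mice with no signs and normal sampling? If not, I will report impaired novelty preference, name those confounds and pilot lower doses.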